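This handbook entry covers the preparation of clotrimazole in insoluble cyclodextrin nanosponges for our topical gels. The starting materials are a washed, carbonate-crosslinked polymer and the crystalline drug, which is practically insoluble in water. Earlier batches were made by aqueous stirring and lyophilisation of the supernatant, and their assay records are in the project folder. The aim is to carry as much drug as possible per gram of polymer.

1. Test the polymer in absolute ethanol, because some networks turn sticky.
2. Dissolve the drug completely in ethanol at 10 mg/mL. Abundant dissolved drug apparently outweighs the stronger cavity binding that water offers.
3. Add 5 mg/mL polymer and allow 48 hours of stirring for uptake, at room temperature away from light.
4. Filter, and dry the solid for three days at 25 °C. Keeping only supernatant would lose loaded particles.
5. Assay against water and 50% ethanol batches, checking for surface crystals. A roughly tenfold improvement on the old route is possible, but evidence is sparse.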